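Dear colleague,

When a system has capacity to spare, much can be lost before its output changes. Old mice can produce nearly youthful sound emissions from the inner ear after losing many of the outer hair cells that make them. Nobody is sure why, though possibly those remaining can do the job.

Or take prostate cancer cells on an androgen receptor blocker. Knocking down the receptor slows their assembly of stress granules, little clusters of RNA and protein, but strong stress hides the delay, probably by making the receptor's help unnecessary. Each test looks reassuring despite a real deficit.

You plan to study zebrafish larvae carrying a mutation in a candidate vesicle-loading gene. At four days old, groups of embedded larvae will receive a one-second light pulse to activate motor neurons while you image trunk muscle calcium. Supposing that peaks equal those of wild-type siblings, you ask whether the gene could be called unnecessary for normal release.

You too would be trusting a final response, which may need only some of its usual drive. Release is your counterpart of the hair cells or the receptor's help, and the peak is your emission or granule count. You could overlook a substantial defect.

I can only suspect this in fish. In pooled C. elegans, though, severe loading defects can leave peaks unchanged, probably because muscle becomes more excitable. There they are exposed by prolonging the stimulus, rather than softening it, and appear as earlier fatigue.

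Try about two minutes of illumination, adjusting the duration with sibling controls and a known release mutant. Divide each trace by its own peak and look for an earlier decline. If you find none, record synaptic currents before declaring release normal.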